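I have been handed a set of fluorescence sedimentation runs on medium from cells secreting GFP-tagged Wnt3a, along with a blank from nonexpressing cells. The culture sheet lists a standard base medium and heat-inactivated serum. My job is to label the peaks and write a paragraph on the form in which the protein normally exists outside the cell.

I would instinctively call afamin-bound Wnt3a the main form, but inactivation at 56 °C compromises that complex. I should anticipate a diminished 7 S peak and mostly large assemblies. Before calling anything normal, I will request media made from one serum lot in three ways: unheated, heated, and heated with afamin added back. Then I can compare area fractions and look for rescue. I cannot blame heating for all the assemblies, since they carry about half the signal anyway. Nor will I label them dead aggregate, as they seem to remain active and separable by Wnt-binding proteins.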